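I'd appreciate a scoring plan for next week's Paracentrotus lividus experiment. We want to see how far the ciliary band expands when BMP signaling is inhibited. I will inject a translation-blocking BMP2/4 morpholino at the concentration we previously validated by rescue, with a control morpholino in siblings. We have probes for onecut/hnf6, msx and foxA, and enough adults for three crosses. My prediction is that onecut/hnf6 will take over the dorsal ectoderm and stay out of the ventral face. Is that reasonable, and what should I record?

Your prediction is the right one. It would need a second look if you were overexpressing Smad6, which at high doses suppresses Nodal targets too and lets ciliary band identity spread ventrally. You are knocking down the BMP2/4 ligand itself with a validated reagent. Nodal acts upstream of that ligand and will still specify ventral ectoderm, so proceed at your established concentration.

1. Divide each cross into BMP2/4 morpholino, control morpholino and uninjected groups. Raise them at the same temperature and density so that their stages remain comparable.
2. Fix when the controls are gastrulae. By then onecut/hnf6 has narrowed from its broad early domain to a band, and an expansion is easy to recognize.
3. Hybridize all groups together with your three probes. For each probe, develop the color for the same time across groups so that staining strength does not masquerade as a boundary shift.
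4. Score msx as normal, reduced or absent. Expect it to vanish from most of the dorsal ectoderm. Some dorsal genes remain on in the vegetal-most ectoderm of good morphants, so a remnant there is acceptable.
5. Record ectodermal and endodermal foxA separately. The ventral ectodermal patch should remain, as should the gut signal.
6. Photograph onecut/hnf6 from the side and along the animal-vegetal axis. Expect a continuous domain covering the normal band and the dorsal ectoderm, with an unstained ventral field. At a consistent level, measure the angle occupied by the stain and divide by 360 degrees to obtain the fraction of the circumference.
7. Summarize that fraction and the proportion of embryos in each pattern for each cross, treating crosses as your biological replicates.

If the patterns come out as expected, you can conclude that BMP2/4 is required to keep ciliary band-like identity out of the dorsal ectoderm.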